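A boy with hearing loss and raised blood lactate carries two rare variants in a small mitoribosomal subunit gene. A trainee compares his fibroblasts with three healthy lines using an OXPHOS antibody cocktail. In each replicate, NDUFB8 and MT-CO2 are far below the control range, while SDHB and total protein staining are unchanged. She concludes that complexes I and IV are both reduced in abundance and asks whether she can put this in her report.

**1. When can this cocktail mislead in mitoribosomal disease?**

It can mislead when MT-CO2 looks normal, because that protein sometimes persists despite complex IV deficiency. COX4 and enzyme activity must then be checked before declaring the complex spared.

**2. Does that concern apply to this boy?**

No. His MT-CO2 is reproducibly low, so the cocktail has already detected the loss.

**3. What should the trainee report?**

She should report reduced abundance of both complexes, as proposed. That conclusion needs no additional marker, and routine enzyme assays will establish the functional effect.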